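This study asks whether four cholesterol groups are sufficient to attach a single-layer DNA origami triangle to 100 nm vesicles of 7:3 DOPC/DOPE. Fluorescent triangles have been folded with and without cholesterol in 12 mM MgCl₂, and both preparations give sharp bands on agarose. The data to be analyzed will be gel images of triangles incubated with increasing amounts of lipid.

The primary analysis will use only runs in which samples, vesicles, gel and running buffer are all magnesium-free, because magnesium can attach DNA to these lipids without cholesterol. Supplementing with NaCl will not qualify, since sodium disperses after loading and magnesium in the tank could renew adsorption.

Triangles will be filter-exchanged into 50 mM HEPES, 500 mM NaCl, pH 7.6, and their folding verified by electron microscopy. Vesicles will share that buffer. We will incubate 3 nM triangles with 0, 10, 25, 50, 250 and 500 µM lipid for one hour, or longer if binding is still rising. Gels of 1.5% agarose in 0.5× TAE will run in ice water at 65 V for 90 minutes.

The endpoint is the bound fraction, 1 − I/I₀, where I/I₀ is free-band intensity relative to the lipid-free lane. Because other laboratories report mixed outcomes, the analyst must verify that unmodified triangles remain unshifted at 500 µM lipid and that modified triangles give a defined, progressively shifting band. Conclusions will be limited to membrane association.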